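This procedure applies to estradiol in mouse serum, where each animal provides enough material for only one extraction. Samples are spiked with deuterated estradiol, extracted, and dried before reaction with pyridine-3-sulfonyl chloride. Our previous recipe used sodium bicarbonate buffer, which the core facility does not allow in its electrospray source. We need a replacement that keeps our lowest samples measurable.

The reagent is a sulfonyl chloride, so the replacement base strongly affects yield.

1. Use quinuclidine free base in acetonitrile, because it should equal the buffer. DMAP, though suitable for the aryl fluoride MPDNP-F, can forfeit over half the product here.
2. Supply enough to neutralize the released HCl, plus one equivalent for a hydrochloride reagent, because acid consumes base.
3. Try 60 °C for 15 minutes, then vary the time, since these conditions come from dansylation.
4. Compare absolute areas with equal, buffer-derivatized spikes, desalting both identically, because supporting data are few.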